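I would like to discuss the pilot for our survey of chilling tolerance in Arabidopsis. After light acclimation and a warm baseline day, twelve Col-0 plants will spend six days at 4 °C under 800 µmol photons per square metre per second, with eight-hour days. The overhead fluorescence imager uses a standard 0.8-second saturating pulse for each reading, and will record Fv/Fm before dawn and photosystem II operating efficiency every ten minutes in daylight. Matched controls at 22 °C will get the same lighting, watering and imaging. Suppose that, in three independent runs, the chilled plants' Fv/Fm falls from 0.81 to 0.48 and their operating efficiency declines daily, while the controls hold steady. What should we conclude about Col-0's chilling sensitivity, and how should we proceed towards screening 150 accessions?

An Fv/Fm of 0.48 comes from two fluorescence readings, taken before and during a flash, on a cold leaf that has already been flashed many times. Reading it as chilling injury requires that neither the optics nor the measurement history produced the fall.

Leaf movement and anthocyanin could dim the signal, but dimming largely cancels in a ratio. Pigment could also weaken the flash, although dark-adapted leaves saturate fairly easily, making this a poor explanation for so large a drop. Instrument drift and ageing are answered by the steady controls.

The flashes themselves are harder to dismiss. Each plant receives 48 per day, nearly 290 in all. At typical intensities they add only about one percent to the light dose, which argues against simple overexposure. However, each drives a burst of electrons into a chain whose outlets are slowed by cold. Photosystem I is known to be vulnerable under chilling and recovers very slowly, while photosystem II repair also slows. Small injuries could accumulate at 4 °C and lower both readings while leaving no trace at 22 °C. Identically imaged controls therefore show only that the flashes are harmless in warmth, and three runs would faithfully repeat any artefact.

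Cold leaves can also retain protective quenching overnight, so even a predawn value can fall without equivalent damage. That limits the interpretation to lost efficiency, which remains a usable screening trait.

The supported conclusion is that Col-0 loses photosystem II efficiency under cold, strong light and this imaging schedule combined. Cold and strong light probably explain much of the loss, but the contribution of imaging is unknown, and a screen could partly rank accessions by their tolerance of flashes.

Before scaling up, the pilot should be repeated once with chilled plants randomised between the full schedule and baseline and final predawn readings only, the latter shielded from their neighbours' flashes under equal growth light. If final Fv/Fm agrees, the 150 accessions can proceed as planned. If the rarely imaged plants fare better, the screen should use sparse imaging.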